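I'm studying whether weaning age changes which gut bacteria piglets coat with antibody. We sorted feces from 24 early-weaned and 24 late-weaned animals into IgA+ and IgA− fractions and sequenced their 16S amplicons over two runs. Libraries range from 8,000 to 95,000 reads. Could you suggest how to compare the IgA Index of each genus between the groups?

Start with the unrarefied counts and calculate rel_depth = log2(IgA+ reads / IgA− reads) for every piglet. This imbalance can influence the index even after both fractions are rarefied equally, so it could pass for a weaning effect. Plot it by group, then rarefy, compute the index, and test rel_depth by PERMANOVA on Euclidean distances. For each genus, fit index ~ weaning + rel_depth + run + age + sex, controlling the false discovery rate. Report estimates with and without rel_depth. If the groups barely overlap in imbalance, resequence or call the comparison confounded.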